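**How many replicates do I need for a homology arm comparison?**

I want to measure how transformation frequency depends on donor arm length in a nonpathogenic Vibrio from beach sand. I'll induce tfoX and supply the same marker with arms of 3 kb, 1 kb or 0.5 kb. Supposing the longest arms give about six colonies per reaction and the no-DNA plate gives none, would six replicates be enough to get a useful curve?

With six colonies at the top of your range, even a tenfold drop leaves many plates empty. Try raising the baseline before adding replicates.

A strain that transforms only faintly under tfoX may be held back by QstR, a second required regulator. Expressing the two together can give upwards of a hundred times more transformants, although how widely that holds among isolates is unknown. Using your 3 kb donor, test tfoX against tfoX-qstR in independently grown cultures. Start at 100 μM IPTG and 300 ng DNA, with a good transformer and DNA-free reactions as controls. Frequency is resistant colonies over viable cells. If it jumps, keep both genes.

If both versions stay low, cure the tfoX plasmid from a copy of the strain and introduce the quorum reporter PluxCDABE-gfp. Dilute 1:5,000, shake overnight at 30°C, and compare GFP/OD600 with a quorum-proficient strain. Given a low signal and an intact LuxR-type regulator, delete luxO and continue inducing tfoX. With a normal signal, leave luxO alone.

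Then run every arm length in whichever background works best, reporting empty plates as below detection.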